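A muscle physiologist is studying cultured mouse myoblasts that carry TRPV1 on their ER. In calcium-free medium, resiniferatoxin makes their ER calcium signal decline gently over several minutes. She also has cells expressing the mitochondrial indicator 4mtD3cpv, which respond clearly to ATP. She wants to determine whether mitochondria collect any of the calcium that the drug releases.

Leaks compete with SERCA reuptake, so matrix calcium, C, barely exceeds 0.1 µM. Binding equilibrium gives sensor occupancy as Cⁿ/(Kdⁿ + Cⁿ). Taking the Hill coefficient n as 1 for illustration, rising from 0.10 to 0.15 µM fills another 6% of 4mtD3cpv (Kd 0.6 µM) but 10% of mito-R-GECO1 (Kd 0.14 µM). Signal also scales with dynamic range, again favoring mito-R-GECO1. Choose it even though ATP's larger burst registers, and compare both, since published affinities vary. Record immediately, using up to 10 µM resiniferatoxin, because the rise can reverse by 30 minutes.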